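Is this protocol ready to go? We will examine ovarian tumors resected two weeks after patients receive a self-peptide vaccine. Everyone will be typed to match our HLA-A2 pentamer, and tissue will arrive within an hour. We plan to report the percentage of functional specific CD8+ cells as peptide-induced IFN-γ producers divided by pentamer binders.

Best answer: HLA mismatch is the usual concern, but your typing covers it. Look instead at defining a population by a signal that diseased tissue might suppress, which makes affected members invisible. Injured zebrafish retina, for example, contains many apparent macrophages lacking their usual reporter, perhaps through delayed or reduced expression.

Your pentamer could have that weakness. Tetramers miss impaired, peptide-responsive cells in vaccinated mouse melanomas, probably because of sparse or weakly binding receptors. If patients are similar, you would overestimate function.

Drop the fraction, since binders may not be the total. Give both frequencies for tumor and matched blood, using about 1 µg/mL peptide for five hours. A pentamer deficit only in tumor would point to undercounting. Measure dysfunction directly through tenfold peptide dilutions, IFN-γ per responder and CD107a exposure.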